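Where do unexpected molecular forms come from? Sometimes they come from sample handling. When histones are recovered from a basic gel eluate with acetone, their spectra can acquire satellites that mimic natural modifications. Reactive acetone derivatives, generated by the base, are probably to blame, and chilling is no reliable cure.

Likewise, an amino acid ester heated with radioactive fluoride can emerge partly as its mirror image. Even a neutral eluting salt gives little protection, probably because it releases base from the cartridge that held the fluoride. Both procedures harbour more reactivity than their purpose requires, and spend it on the sample.

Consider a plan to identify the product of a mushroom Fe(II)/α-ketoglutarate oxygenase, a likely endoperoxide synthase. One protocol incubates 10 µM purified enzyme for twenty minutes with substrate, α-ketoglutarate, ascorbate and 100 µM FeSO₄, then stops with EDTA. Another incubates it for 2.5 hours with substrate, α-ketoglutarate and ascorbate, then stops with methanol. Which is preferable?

The spare reactivity lies in the first protocol's unbound Fe(II), and the vulnerable site is the peroxide. On limited evidence, such iron probably converts endoperoxides into isomers of the same mass, so the enzyme's true function could be missed. Brevity and EDTA are reassuring in the way that chilling and neutral salt are, but a short incubation is an untested remedy, and chelation cannot reverse a rearrangement.

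Choose the second protocol, which adds no iron and draws on the metal that copurifies with the enzyme. Keep chelators out of the purification, incubate at 30 °C, and take some early samples. Add 100 µM FeSO₄ only to an otherwise identical comparison, and treat any new peak that supplants one of equal mass as a suspected artifact.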